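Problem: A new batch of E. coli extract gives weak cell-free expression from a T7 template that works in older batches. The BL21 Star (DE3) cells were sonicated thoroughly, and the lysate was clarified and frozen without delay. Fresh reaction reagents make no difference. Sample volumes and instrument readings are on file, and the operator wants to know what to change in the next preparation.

Let the sonication dose decide whether you incubate the extract before freezing. Calculate it as joules delivered per milliliter of suspension. About 540 J/ml is optimal for 1 ml portions on ice with a 3 mm probe at 50% amplitude, pulsed 10 seconds on and 10 off. Other arrangements need their own calibration.

Bring the lysate to 3 mM DTT and clear it for 10 minutes at 12,000 × g and 4°C. Then follow the matching case.

- If the dose was near the optimum, freeze directly and look elsewhere for the fault.
- If it was roughly double, perform a run-off. Warm the supernatant at 37°C for an hour, centrifuge again, and flash-freeze the liquid.
- If the records are unclear, process half each way and compare soluble yields of your protein.

Going by strain alone fails because BL21 Star, which needs no run-off after optimal lysis, benefits from it once excess sonication has reduced its activity. How much returns is not well established, so retain an untreated control and lower the dose in future.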